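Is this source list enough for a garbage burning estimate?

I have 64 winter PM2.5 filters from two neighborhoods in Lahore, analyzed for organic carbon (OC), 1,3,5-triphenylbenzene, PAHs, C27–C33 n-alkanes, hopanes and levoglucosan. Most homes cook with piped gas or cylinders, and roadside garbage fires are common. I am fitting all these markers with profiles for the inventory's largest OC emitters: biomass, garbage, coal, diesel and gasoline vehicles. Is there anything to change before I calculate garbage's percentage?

Add natural gas, letting it represent the LPG cylinders too if you lack a separate profile. Keep it even if it receives only 1–2% of OC.

Ranking sources by OC misses those that matter to individual markers. Gas can explain a large part of benzo[ghi]perylene, which also influences the garbage estimate. Without gas, garbage and coal can expand to cover that compound, bringing far more OC with them. Triphenylbenzene resists only as strongly as its uncertainty weight allows. Garbage may end up around one and a half times as high.

Run the mass balance both ways with identical species and uncertainties. Tabulate each source's OC and the calculated-to-measured ratio for triphenylbenzene. A ratio climbing above one suggests garbage is covering for something else. The modified pseudo-inverse normalized matrix will show which compounds drive it.

Don't be persuaded by nearly unchanged fit statistics or a smaller unapportioned fraction without gas. Quote the run containing gas, with a range that also covers alternative garbage and biomass profiles. My rough multiplier has limited support, so never use it as a correction.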